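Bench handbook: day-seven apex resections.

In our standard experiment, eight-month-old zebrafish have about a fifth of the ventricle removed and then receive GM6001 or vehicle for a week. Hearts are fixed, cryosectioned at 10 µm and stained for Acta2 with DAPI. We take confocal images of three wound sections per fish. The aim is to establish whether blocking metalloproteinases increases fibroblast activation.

1. Stain in col1a2 reporter fish, because the extra Acta2+ cells under GM6001 lack this fibroblast label. Add fli1a to distinguish endocardium.
2. Excluding vessels, divide reporter-positive Acta2+ cells by all Acta2+ cells to find the fibroblast contribution. Expect almost none, but confirm with a second marker, as the evidence involves one reporter.
3. Judge activation by fibroblast numbers and their postnb and fn1a/b expression, which rise after resection without detectable acta2 induction.
4. Record Acta2-only cells as unidentified, since even "myofibroblast-like" suggests fibroblast conversion.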